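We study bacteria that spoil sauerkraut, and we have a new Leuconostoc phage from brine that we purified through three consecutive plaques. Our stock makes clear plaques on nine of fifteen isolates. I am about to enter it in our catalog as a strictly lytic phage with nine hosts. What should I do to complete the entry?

Enter those properties under the stock for now. Triple purification sometimes carries along an unrelated phage, which can add hosts or, if lytic, hide its companion's lysogeny. Sequence the tested stock, assemble without a reference and account for every well-covered contig. Use electron microscopy to see whether many intact particles fall into separate size groups. With two genomes and clearly distinct tails, provisionally match them by comparing the tape measure gene length ratio with the tail length ratio. Then identify each host's plaques by genome-specific PCR, including uninfected controls, and assess lysogeny using verified stocks.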